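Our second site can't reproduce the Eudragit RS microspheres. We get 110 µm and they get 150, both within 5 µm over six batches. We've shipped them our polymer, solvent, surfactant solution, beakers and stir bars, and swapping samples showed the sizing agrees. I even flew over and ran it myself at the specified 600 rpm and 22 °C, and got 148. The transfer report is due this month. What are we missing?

My best bet is the stir plate, since it apparently didn't travel with everything else. Two models set to 600 rpm can deliver different agitation, enough for a gap this large, and replicates stay tight because every batch shares its plate's bias. Droplet size scales roughly with speed to the power of -1.2, so speed alone would require about 460 rpm against your 600. A smaller mismatch doesn't clear the plate, since motor behavior and magnetic coupling may also matter. Either site's plate could be off.

I would check these in order:

1. Measure the bar's real speed at both sites in a full batch, using a strobe or slow-motion video. At 240 frames per second, one turn should take 24 frames. If they differ, match your site's measured speed.
2. Compare centering and the gap between magnet and bar. A bath, mat or weaker magnet can make the bar wobble or skip, so match the arrangement and vortex depth.
3. If those match, compare evaporation by weighing the beakers during a run. Stronger hood airflow can harden droplets before they finish breaking up. Use the same cover and check the liquid temperature.

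The decisive test is to run three batches on each plate, side by side, so ship yours over as soon as you have measured it. If time runs short, have them try 700, 775 and 850 rpm, interpolate to 110 µm and confirm in triplicate, checking loading and release too. You can then report a justified site-specific setting, with the plate model and measured speed alongside it, to be rechecked whenever the plate changes.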